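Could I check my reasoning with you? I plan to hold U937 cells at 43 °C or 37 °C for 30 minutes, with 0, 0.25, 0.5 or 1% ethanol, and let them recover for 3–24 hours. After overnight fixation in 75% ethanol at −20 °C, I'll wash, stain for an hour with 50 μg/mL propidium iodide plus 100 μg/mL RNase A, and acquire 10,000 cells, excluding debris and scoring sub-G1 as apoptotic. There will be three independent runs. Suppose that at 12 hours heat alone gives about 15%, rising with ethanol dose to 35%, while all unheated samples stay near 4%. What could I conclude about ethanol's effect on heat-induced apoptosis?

Propidium iodide reports the DNA remaining in each fixed particle. Apoptotic cells fall below G1 because cleaved DNA leaks out during washing after ethanol fixation. RNase removes the RNA contribution, and the treatment ethanol cannot plausibly alter staining directly, since every sample later spends a night in 75% ethanol.

Something else could supply sub-G1 events, particularly necrotic remnants or several fragments from one cell. To explain the result, these would have to contribute about 20 percentage points after debris exclusion. Primary necrosis generally leaves DNA content near normal at first, and U937 cells readily undergo apoptosis with DNA fragmentation after heat of this severity. Fragments may shift the exact percentages, while apoptotic G2 cells can escape the gate, but neither is likely to create the dose response.

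Ethanol might alternatively add its own toxicity. If it had no effect on the heat response, however, the flat unheated series predicts about 15% in every heated sample. Instead, the excess over baseline rises from 11 to 31 points, nearly threefold.

The supported conclusion is that ethanol, at concentrations that cause no detectable apoptosis alone, dose-dependently enhances heat-induced apoptosis in U937 cells at 12 hours, as measured by DNA fragmentation. The effect is greater than additive. The 24-hour samples will help show whether more cells ultimately die or the same cells die sooner. A caspase or annexin V assay would corroborate the mode of death, while the mechanism of sensitisation remains open.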